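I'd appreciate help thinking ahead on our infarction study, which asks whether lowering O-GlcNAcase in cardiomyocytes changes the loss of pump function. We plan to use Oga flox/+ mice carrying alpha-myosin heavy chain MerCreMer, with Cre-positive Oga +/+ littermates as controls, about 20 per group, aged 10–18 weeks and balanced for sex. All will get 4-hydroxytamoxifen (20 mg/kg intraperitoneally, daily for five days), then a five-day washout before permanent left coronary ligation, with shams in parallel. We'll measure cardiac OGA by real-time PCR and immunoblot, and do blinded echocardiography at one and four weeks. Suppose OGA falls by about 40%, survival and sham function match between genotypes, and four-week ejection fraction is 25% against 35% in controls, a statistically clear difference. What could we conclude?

Both genotypes carry MerCreMer and receive 4-hydroxytamoxifen, so drug effects and transient Cre toxicity are shared. Matching sham function argues against a baseline pumping defect, and matching survival makes selective loss of animals an unlikely explanation. A roughly 40% fall in cardiac OGA also fits deletion of one allele in cardiomyocytes, with other cardiac cells unaffected.

Because the injected drug reaches the whole body, could OGA loss elsewhere be responsible? That would require appreciable Cre expression in another tissue, since the drug only activates Cre where it is already made. The alpha-myosin heavy chain promoter restricts it essentially to cardiomyocytes, and trace recombination elsewhere would remove just one allele from a few cells. That is not a plausible source of a ten-point difference in ejection fraction.

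You could conclude that partially lowering cardiomyocyte OGA worsens the loss of pump function after infarction in these mice, leaving four-week ejection fraction at 25% against 35%, without detectably impairing the uninjured heart over that period.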